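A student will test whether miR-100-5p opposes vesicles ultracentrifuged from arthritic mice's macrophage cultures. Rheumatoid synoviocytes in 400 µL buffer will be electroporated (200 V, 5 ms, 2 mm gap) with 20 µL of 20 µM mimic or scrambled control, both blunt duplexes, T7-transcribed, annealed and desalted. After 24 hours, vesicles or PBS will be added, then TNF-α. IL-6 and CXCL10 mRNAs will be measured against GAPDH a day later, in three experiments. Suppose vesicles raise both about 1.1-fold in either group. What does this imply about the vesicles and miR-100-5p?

I'll follow a synoviocyte from the pulse onwards. It sits in roughly 1 µM duplex, its membrane opens, and RNA enters the cytosol directly. That RNA was made by T7 polymerase, so it carries 5′ triphosphates, which neither annealing nor desalting removes. A blunt duplex of about 22 base pairs with a 5′ triphosphate is a good RIG-I ligand, and this dose is ample even if only a small fraction gets in. The scrambled control has the same ends.

Within hours, I expect the cell to behave as though infected, activating IRF3 and NF-κB and making interferon-β, CXCL10 and IL-6. By 24 hours, secreted interferon has primed its neighbours too, and some cells may be dying. Only then do the vesicles arrive, followed by TNF-α, which synergises strongly with interferon on CXCL10. I would expect the disturbance from the pulse itself to have largely faded, but this antiviral response can persist through harvest.

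Is it big enough to matter? CXCL10 can rise by orders of magnitude under such stimulation, and IL-6 substantially. A vesicle effect that would normally be severalfold could then add very little. Having the same stimulus in both groups doesn't cancel a ceiling, and GAPDH normalisation won't reveal it. The vesicles could really be inactive, but that would look the same here. And with essentially no vesicle effect in the scrambled group, there is nothing for the mimic to oppose.

So I can't take 1.1-fold as evidence that the vesicles are inert or that miR-100-5p fails to counter them. Most likely, both RNAs have already driven the readouts close to their limits. I would compare untreated, pulse-only and duplex-treated cells for IFNB1 and IFIT1 at about 6 and 24 hours, and establish the vesicle response without RNA at a submaximal TNF-α dose. Then I would repeat with lower doses of chemically synthesised mimic and control lacking triphosphates.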